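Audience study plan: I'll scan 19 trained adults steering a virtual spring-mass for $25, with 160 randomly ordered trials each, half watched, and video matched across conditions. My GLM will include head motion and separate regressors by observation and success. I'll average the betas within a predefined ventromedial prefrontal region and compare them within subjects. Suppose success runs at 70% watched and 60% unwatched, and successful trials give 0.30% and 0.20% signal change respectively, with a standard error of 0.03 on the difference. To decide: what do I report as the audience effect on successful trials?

A GLM beta estimates the response per trial of the type that its regressor describes. With separate regressors for each combination of observation and success, watched successes are compared directly with unwatched successes, and failures are modelled elsewhere.

The higher success rate when watched could inflate an average over all trials, since ventromedial prefrontal cortex responds to reward. Here both sides of the contrast contain only successes, so that mixing does not arise. Each person contributes about 56 watched and 48 unwatched successes. This small imbalance affects precision slightly, but having more trials does not make a beta larger. Random ordering, matched video and motion regressors support the comparison, and the predefined region avoids selecting voxels for the effect.

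The difference is 0.30 − 0.20 = 0.10 percentage points of signal change. With a standard error of 0.03 and 19 participants, t(18) is about 3.3 and two-sided p is about 0.004. The 95% confidence interval is 0.10 ± 2.10 × 0.03, or about 0.04 to 0.16.

I will report: "On successful trials, the ventromedial prefrontal response was 0.10 percentage points greater when participants were watched than when they were unwatched (0.30% versus 0.20%; 95% CI 0.04 to 0.16; t(18) = 3.3, p = 0.004)." The rise in success from 60% to 70% goes in separately as the behavioural result.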